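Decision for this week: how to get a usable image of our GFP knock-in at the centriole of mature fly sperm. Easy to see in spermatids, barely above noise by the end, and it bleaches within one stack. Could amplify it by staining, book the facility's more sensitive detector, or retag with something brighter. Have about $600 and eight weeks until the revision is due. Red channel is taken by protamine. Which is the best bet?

Book the sensitive detector. Native GFP is the most convincing evidence, and retagging is unlikely to fit into eight weeks. Conventional staining could give you a false dot, because most goat and donkey IgG secondaries bind at or beside the mature fly sperm centriole even without a primary.

Ask for a back-illuminated sCMOS or EMCCD on a widefield or spinning disk, or a photon-counting confocal, with a 1.4 NA objective. Use homozygous males if possible, and mount fresh sperm directly against a number 1.5 coverslip. Find and focus using protamine, then spend the GFP on one plane, or three at most. On a camera, start with low power, 0.5 to 1 second exposures and 2×2 binning. If the sperm move, fix for five to ten minutes in 4% methanol-free formaldehyde.

Image protamine-only males identically, since bleed-through or autofluorescence could mimic a faint dot. Measure intensity at the base of 30 to 50 nuclei per genotype across several males. Averaging images aligned on that point can reveal a spot too weak to show in single cells.

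Allow about $250 for two or three sessions. If nothing convincing emerges by week two, spend the rest on a directly conjugated far-red anti-GFP nanobody, which penetrates better than IgG and is less likely to stick there. Stain the same GFP-negative control alongside, and judge background in its mature sperm, since earlier stages can look misleadingly clean.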